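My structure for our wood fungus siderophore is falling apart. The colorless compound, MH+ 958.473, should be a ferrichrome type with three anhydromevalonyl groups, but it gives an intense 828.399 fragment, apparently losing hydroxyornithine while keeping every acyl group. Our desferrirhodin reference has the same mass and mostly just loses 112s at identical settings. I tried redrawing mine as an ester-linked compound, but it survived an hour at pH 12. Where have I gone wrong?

Your original structure is probably right. My best bet is desferrirubin, the trans isomer of desferrirhodin. Protonated, iron-free ferrichromes with trans anhydromevalonyl groups characteristically expel an internal hydroxyornithine while keeping all three acyl groups, whereas the cis form mainly sheds successive 112s.

The likely wrong turn was assuming that a fragment must preserve the molecule's connectivity. The mechanism is unknown, but this rearrangement needs no ester in the starting compound, which fits survival at pH 12.

I'd check these in order:

- Confirm the fragment mass. Hydroxyornithine loss (130.074) gives 828.399, whereas losing one acyl group plus water (130.063), which the cis form does weakly, gives 828.410. Your assignment is the better fit, but they are only about 14 ppm apart, so use a resolving power near 100,000 if possible and check that the reference's first acyl loss reads 846.420 in the same run.

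- Look for weaker peaks at 759.39 and 629.31. These support trans geometry and come from losing serine with an acyl group or with acylhydroxyornithine.

- Run authentic desferrirubin, which is the quickest deciding test. Compare spectra at three collision energies and coinject on a shallow gradient that separates it from desferrirhodin. If it coelutes and gives the same intense 828.399, you have no reason to redraw. If you can only get ferrirubin, remove its iron with 8-hydroxyquinoline, since the two ferric complexes fragment much alike.

- Add a slight excess of ferric chloride to an aliquot. An orange complex at m/z 1011.384, with a broad band around 430 to 450 nm that barely shifts between pH 7 and 3, supports three intact hydroxamates. A shift toward red or purple in acid would suggest that one acyl group really sits elsewhere.

If desferrirubin doesn't match, consider an isomer with mixed cis and trans groups or a different residue order, neither of which this fragment rules out. NMR of the iron-free compound or gallium complex is then the fallback, with ROESY for double bond geometry and HMBC for acyl attachment. Meanwhile, report the geometry as provisionally trans by MS/MS, treat 828.399 as a rearrangement ion and leave it out of your sequencing argument.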